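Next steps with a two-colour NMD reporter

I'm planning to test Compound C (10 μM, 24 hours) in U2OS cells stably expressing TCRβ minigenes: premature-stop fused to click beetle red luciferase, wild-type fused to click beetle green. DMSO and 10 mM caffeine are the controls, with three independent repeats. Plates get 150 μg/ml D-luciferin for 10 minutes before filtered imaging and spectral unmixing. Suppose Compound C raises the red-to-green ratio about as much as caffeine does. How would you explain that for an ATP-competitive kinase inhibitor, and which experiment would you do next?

The likeliest explanation is that Compound C inhibits NMD, stabilising the premature-stop transcript. Next, I would knock down AMPKα1/α2, repeat the assay with and without drug, and blot for phosphorylated and total UPF1.

An ATP competitor could conceivably inhibit luciferase, but these two enzymes are nearly identical and share substrates, so inhibition should largely cancel in the ratio. At 10 μM, the compound also absorbs too little green or red light to mimic caffeine.

Compound C inhibits many kinases besides AMPK. If knockdown mimics and blunts its effect, AMPK is implicated. An unchanged response points elsewhere, and reduced UPF1 phosphorylation would suggest the SMG1 step, which caffeine inhibits.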